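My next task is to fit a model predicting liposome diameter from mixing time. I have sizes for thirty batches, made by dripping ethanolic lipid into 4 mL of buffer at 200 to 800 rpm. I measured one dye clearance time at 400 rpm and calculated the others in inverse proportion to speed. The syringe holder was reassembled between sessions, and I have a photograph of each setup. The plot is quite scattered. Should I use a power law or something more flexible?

Replace the calculated times with measurements across both needle height and stirrer speed before fitting anything. Reassembling the holder may have changed how far the drops fell. A few centimetres can divide mixing time by about five to eight, yet make little difference when stirring is feeble. Doubling speed can itself divide it by three to five, so inverse scaling may be wrong too.

Estimate each session's tip-to-liquid gap from the photographs. In your own vessel and solvent, test three clamped heights spanning those gaps at each of three speeds. Film an acid-base indicator change at least four times per pairing, backlit, at 240 frames per second. For a fixed region, compute the standard deviation of normalised green intensity and find when it gets 95% of the way to its final level.

Assign each batch a time and uncertainty from that grid, omitting batches whose gap cannot be recovered. Then try the simple power law. Single-drop timings may not represent sustained feeding, so test its predictions on fresh batches, checking polydispersity and yield as well.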